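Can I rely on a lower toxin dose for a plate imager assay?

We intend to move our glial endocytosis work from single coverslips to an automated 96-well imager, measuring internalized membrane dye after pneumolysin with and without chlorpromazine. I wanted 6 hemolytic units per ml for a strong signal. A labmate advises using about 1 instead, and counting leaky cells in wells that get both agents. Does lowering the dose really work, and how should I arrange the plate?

Yes. At about 1 hemolytic unit per ml, chlorpromazine reduces pneumolysin-induced endocytosis in cultured glia. At higher toxin doses it increases cytotoxicity and stops inhibiting. This happens in the cells, so changing the imager does not avoid it. Whether injury hides the inhibition, or the stronger stimulus overwhelms the drug or brings in another route, is unsettled, but you can use the lower dose without knowing.

Start there, and give each plate four sets of wells: solvent only, chlorpromazine only, pneumolysin only and the two together. Reserve a few more for labeled transferrin with and without chlorpromazine, to show that the drug is active.

Duplicate the four sets for propidium iodide and a stain that counts all nuclei. Schedule those images within the uptake window, since a count taken after a long plate scan would describe a different exposure. Divide positive cells by all cells, and compare the doubly treated wells with each singly treated set. Your labmate is right about this, because healthy drug-only wells say nothing about what the drug does when toxin is present.

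For the dye signal, divide each well's readings by its first reading. Next, divide toxin wells by the solvent average and doubly treated wells by the chlorpromazine average. This handles the drug's effect on background uptake, but leaves any joint injury in the data.

If the doubly treated wells show extra leakage, set their uptake result aside and rerun both readouts with less toxin. If damage is level but inhibition is absent, try a lower dose or an unrelated clathrin inhibitor. When you see the expected fall in uptake with damage level, report a clathrin contribution at that dose and adopt it for your plates.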